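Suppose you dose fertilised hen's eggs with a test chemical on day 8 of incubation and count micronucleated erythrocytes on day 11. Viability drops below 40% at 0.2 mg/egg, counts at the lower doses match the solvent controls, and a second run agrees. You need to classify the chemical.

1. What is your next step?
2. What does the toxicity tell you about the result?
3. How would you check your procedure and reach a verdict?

**Answer 1.** Retest with a single dose on day 9 before calling the chemical negative. This applies whenever strong toxicity appears below about 1 mg/egg without increased micronuclei, a cutoff that is only a rule of thumb. Repeat range-finding on day 9, stepping up from the day-8 limit to the highest dose that leaves at least 40% of eggs viable. Use that as your top dose, sample on day 11, and score coded slides against solvent controls. Dose each egg once, since treating on days 8, 9 and 10 can deliver more chemical without improving detection.

**Answer 2.** It proves exposure, which is why such negatives are usually accepted, but a genotoxin can still be missed. Benzo[a]pyrene is strongly toxic at about 0.03 mg/egg on day 8 and tests negative. On day 9, eggs can tolerate roughly ten times as much, and micronuclei clearly increase. Potassium dichromate, detected inconsistently on day 8, is tolerated at about twice the dose on day 9 and gives a dose-dependent increase. Early toxicity probably holds the dose too low, though embryo age or the shorter sampling interval could also be responsible.

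**Answer 3.** The improvement rests on single experiments with those two compounds in White Leghorn eggs and is not established for other genotoxins or strains, so check it in your own eggs. Within one batch, give separate groups benzo[a]pyrene at its day-8 limit on day 8, the same dose on day 9, and ten times that dose on day 9. Score coded day-11 slides against solvent controls.

If only the high dose is positive, later dosing needs a higher dose to work. If both day-9 groups are positive and day 8 is negative, timing itself matters. If day 9 gives only deaths or no response, calibrate the schedule locally before trusting its negatives. Leave your chemical unclassified until its day-9 retest is scored.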